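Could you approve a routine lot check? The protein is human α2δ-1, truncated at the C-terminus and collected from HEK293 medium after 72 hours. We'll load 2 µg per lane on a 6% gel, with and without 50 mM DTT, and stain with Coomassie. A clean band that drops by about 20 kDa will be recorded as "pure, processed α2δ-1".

Your acceptance rule turns a distance on a gel into a claim about a broken peptide bond. That works only if unbroken molecules can't travel the same way, and migration depends on more than chain length.

For this construct they can. It shows an unexplained drop from about 200 to 180 kDa even when mostly uncleaved, so your rule would pass precursor as processed.

Before I approve it, add two tests of whether δ actually leaves. Blot both lanes for δ, using a gradient gel that retains small products. Signal remaining in the reduced main band indicates uncleaved protein. Then compare reduced and unreduced intact masses, which should differ by about 11 kDa plus glycans if the lot is cleaved. Until then, record both apparent sizes, state that they don't establish processing, and describe the lot as probably mostly uncleaved.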